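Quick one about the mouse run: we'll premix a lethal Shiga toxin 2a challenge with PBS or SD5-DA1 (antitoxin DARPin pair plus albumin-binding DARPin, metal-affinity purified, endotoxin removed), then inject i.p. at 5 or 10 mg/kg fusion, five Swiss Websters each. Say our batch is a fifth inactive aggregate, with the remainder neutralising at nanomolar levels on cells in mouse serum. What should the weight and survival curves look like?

I'll start with how much working antitoxin each mouse gets. Assuming a 25 g mouse and a fusion of roughly 50 kDa, losing a fifth leaves 4 or 8 mg/kg, or about 2 to 4 nmol. Spread through blood and extracellular fluid, that gives high nanomolar to micromolar concentrations, roughly hundreds of times the neutralising level and a vast excess over toxin. Nearly all the batch would have to be inactive to erase that margin, so the aggregate shouldn't change the outcome.

If treated mice died despite a good cell assay, I would look at what a dish cannot show, which is clearance. Binding is reversible, so if free fusion disappeared while bound toxin persisted, released toxin could cause late kidney injury. But the albumin-binding domain should limit renal filtration and give a half-life of roughly a day or two, assuming it binds mouse albumin as intended. That should maintain neutralising levels for a week or more, while the complexes are also being cleared. Late rebound seems unlikely, though weight loss after an initially flat curve would reveal it.

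I also wonder whether bound albumin could obstruct the toxin-binding domains. Nanomolar neutralisation in mouse serum already argues against that, and premixing lets the complex form before toxin reaches tissue.

I expect the PBS mice to start losing weight around days one to three and reach humane endpoints at roughly days three to five, with survival falling to zero or nearly so. Both fusion groups should hold or gain weight, perhaps after a small dip, with all or nearly all surviving. The 5 and 10 mg/kg curves will probably overlap, and I would follow them for about two weeks. That would demonstrate protection against premixed toxin, with rescue after exposure remaining a separate question.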